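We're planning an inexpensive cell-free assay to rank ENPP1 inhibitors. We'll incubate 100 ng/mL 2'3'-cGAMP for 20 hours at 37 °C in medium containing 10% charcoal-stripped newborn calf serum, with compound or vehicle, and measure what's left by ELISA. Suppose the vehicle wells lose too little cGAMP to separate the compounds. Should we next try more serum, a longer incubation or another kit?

All three options take for granted that an activity found in the source material has come through its processing. That can fail even when the process has a quite different target. A preparation may retain most of its protein and still have lost the one function you need.

In your assay, serum is the sole source of enzyme, and it has been through charcoal. If it is inactive, vehicle and inhibitor wells will both stay near the input. Doubling the serum or the time would gain little, and you might discard a sound kit or good compounds.

There is a precedent in fetal bovine serum. Ordinary FBS hydrolyzes cGAMP, yet stripped FBS can leave most of it intact overnight unless cells supply active ENPP1. The observation concerns one commercial product and remains unexplained, so I can only suspect the same of your calf serum.

I would therefore test the serum next. Set up your present medium beside medium with 10% ordinary FBS, each with and without a known ENPP1 inhibitor added 30 minutes before the cGAMP. Sample at zero and 20 hours. For a curve centered on 2 ng/mL, dilute 1:50, and also run the uninhibited endpoints less diluted. Ordinary FBS should show a loss that the inhibitor prevents. If your stripped serum shows none, rank the compounds using ordinary serum or recombinant ENPP1.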